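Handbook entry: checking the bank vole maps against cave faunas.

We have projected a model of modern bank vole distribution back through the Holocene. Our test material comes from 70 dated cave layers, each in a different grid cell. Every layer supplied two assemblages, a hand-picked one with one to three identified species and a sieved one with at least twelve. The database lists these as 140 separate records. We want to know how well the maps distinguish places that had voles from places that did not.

Every short species list has a long partner from the same place and time. Dropping species-poor records can lower specificity, the true skill statistic (TSS) and AUC when the surviving records lie disproportionately in predicted-suitable areas, because easy true negatives are lost. Here, all 70 layers remain with the same predictions, so that shift cannot occur. Use the sieved assemblages as usual.

1. Fix the suitability threshold using modern data, so that the fossils remain an independent test. Confirm that none helped define the training range.
2. Set aside the hand-picked records. Small teeth are easily missed by hand, so these lists can show false absences. Keeping both records would also count each layer twice.
3. Assign each sieved assemblage to every time slice its date range overlaps, because its true age could lie in any of them.
4. Report the numbers of presences and absences, and the prevalence, before and after the exclusion. Scores become unstable if either class is scarce.
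5. Count voles predicted and found (a), predicted but not found (b), found but not predicted (c), and neither predicted nor found (d). Sensitivity is a/(a+c), specificity is d/(b+d), and TSS is their sum minus one. Cleaner absences may well improve specificity here.
6. Calculate precision as a/(a+b), Sørensen as 2a/(2a+b+c), and F2 as 5a/(5a+b+4c). Give most weight to sensitivity, Sørensen and F2, since even sieving cannot prove absence.
7. Check for overprediction using modern fit, fossil TSS and AUC, and the scores of a map that predicts voles everywhere. That baseline matters because higher prevalence lifts precision, Sørensen and F2 without added skill.

Report the sieved results as the main evaluation. This paired collection needs no further investigation of whether the exclusion changed the places tested.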